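An operation designed to remove something entirely may leave enough to matter. Speech researchers, for example, use software to cancel the natural variation in vowels that speakers hear themselves produce. Even at full cancellation, much can remain, probably because tracking and filtering are imperfect. Only by recording the headphone output can they learn what was actually delivered.

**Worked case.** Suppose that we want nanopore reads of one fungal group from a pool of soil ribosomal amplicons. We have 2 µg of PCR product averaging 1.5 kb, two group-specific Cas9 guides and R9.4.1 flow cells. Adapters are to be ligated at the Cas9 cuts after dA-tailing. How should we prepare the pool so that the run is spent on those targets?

The customary choice, phosphatase, resembles the software's full-cancellation setting: it promises unligatable background but delivers something less. Every end keeps its 3′ hydroxyl, and this pool has about 4 pmol of ends. In amplified cDNA of similar length, these apparently still bind adapters through a single ligated strand, and over half the available pores show adapter. Amplicons may well lose capacity in the same way, although that needs checking.

Disable both sides of each end. Incubate the pool with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer at 37 °C for two hours. Heat to 75 °C for 20 minutes, bead-purify, dephosphorylate and inactivate the phosphatase. After cutting, remove the Cas9 that shields one end with thermolabile protease, a step worth about fourfold with cDNA, and inactivate before tailing. Then compare the first half hour of pore states with a phosphatase-only preparation. The blocked library should show hardly any adapter.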